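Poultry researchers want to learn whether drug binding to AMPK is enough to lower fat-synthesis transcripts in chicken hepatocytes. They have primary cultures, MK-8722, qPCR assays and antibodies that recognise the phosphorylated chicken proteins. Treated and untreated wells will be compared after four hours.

Bound drug stimulates AMPK, increasing ACC and raptor phosphorylation until these signals plateau. Surplus drug can hinder respiration, raising AMP and hence AMPK Thr172 phosphorylation. Beyond the plateau, therefore, extra drug risks adding stress-driven expression changes for little further direct effect.

So blot all three sites across 0.1 to 10 µM, and measure transcripts at the lowest dose with strongly phosphorylated substrates and near-resting Thr172. Read a Thr172 increase as a reason to check oxygen consumption. The mammalian guide of roughly 1 µM may not hold in birds, so let the titration decide.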